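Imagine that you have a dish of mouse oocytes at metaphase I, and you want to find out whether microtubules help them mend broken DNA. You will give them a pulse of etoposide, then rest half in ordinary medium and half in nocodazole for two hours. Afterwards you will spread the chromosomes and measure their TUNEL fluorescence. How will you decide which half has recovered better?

You will be tempted to pick the darker spreads. Those will come from nocodazole, yet those oocytes remain substantially damaged. Checking the drug alone, or staining straight after etoposide, won't expose the error, because it arises during recovery. So use a comet assay, which reveals the damage that TUNEL misses. Run undamaged, freshly damaged and recovered oocytes, both with and without the drug. In each replicate, divide recovered minus undamaged by freshly damaged minus undamaged. That gives the fraction remaining, and you credit better recovery to the half with the smaller comet fraction.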